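What happens to a molecule between being made and being measured?

Insect cells can secrete the enzyme ACE2 with a small purification tag on its tail. As the culture continues, much of the tag disappears, probably because ACE2, which trims protein ends, trims its own. Little sticks to the purification column, and successful production looks like failure.

The F protein of respiratory syncytial virus needs no cutting to change. Over a few refrigerated days it snaps irreversibly into another shape. Antibodies against the original shape then find almost nothing, while those recognizing both shapes still bind.

In each case, waiting replaces the form that was made with a later one.

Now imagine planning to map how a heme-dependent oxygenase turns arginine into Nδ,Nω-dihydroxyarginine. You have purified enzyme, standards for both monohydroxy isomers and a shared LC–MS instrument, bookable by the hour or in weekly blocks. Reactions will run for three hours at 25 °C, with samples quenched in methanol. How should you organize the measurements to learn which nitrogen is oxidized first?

Here the perishable form, like tagged ACE2 or freshly folded F, is the doubly hydroxylated product. The twist is that its later form looks like an earlier one. Removing the first-installed hydroxyl gives an isomer the enzyme may never have produced, suggesting that it can start at either nitrogen.

The evidence is limited, but dihydroxyarginine probably reverts to monohydroxyarginine on its own. In that respect it resembles F, and blocking or removing the enzyme won't save it.

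Book hours that let you analyze each time point promptly, at the same interval after quenching and protein removal. Track the isomers by diagnostic MS/MS fragments. Then deliberately leave those supernatants at room temperature, with an internal standard to correct for drift and evaporation, and rerun them hours, a day and a week later. Anything climbing while the dihydroxy signal sinks has a source besides the enzyme. Before calling it an intermediate, test whether the enzyme accepts it as substrate.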